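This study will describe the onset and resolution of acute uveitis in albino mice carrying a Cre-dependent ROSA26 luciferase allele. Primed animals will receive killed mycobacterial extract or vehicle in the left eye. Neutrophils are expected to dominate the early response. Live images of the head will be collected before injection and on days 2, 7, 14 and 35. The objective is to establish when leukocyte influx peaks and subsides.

The driver will be Lyz2-Cre (LysM-Cre), selected for contrast in intact animals. The more neutrophil-restricted S100A8-Cre risks a false negative, possibly through skin background. The endpoint will be (left eye flux − right eye flux) / crown fur flux, calculated within each session, because general brightening can inflate change from baseline. As the driver preference is provisional, enrollment will await a pilot in which this endpoint exceeds baseline and vehicle values and parallels flow cytometry. Results will be described as relative myeloid signal in and around the eye, with neutrophil proportions measured separately.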